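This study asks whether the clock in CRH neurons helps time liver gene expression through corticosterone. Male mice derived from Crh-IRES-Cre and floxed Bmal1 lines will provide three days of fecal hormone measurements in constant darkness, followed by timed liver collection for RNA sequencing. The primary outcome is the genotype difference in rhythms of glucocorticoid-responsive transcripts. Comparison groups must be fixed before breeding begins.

Define knockouts as Crh(Cre/Cre); Bmal1(fl/fl), bred by intercrossing floxed Cre heterozygotes and genotyped for both Crh alleles. One Cre copy can spare paraventricular BMAL1 and corticosterone rhythms, so unchanged liver transcripts in heterozygotes would falsely exclude this pathway. Never pool them with knockouts.

The primary contrast will use Crh(Cre/Cre); Bmal1(+/+) controls to account for knock-in effects. Because evidence is sparse and laboratories disagree, sequencing will proceed only after CRH and BMAL1 co-staining at both Cre doses confirms deletion in knockouts, and the Cre-only controls show normal hormone rhythms.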